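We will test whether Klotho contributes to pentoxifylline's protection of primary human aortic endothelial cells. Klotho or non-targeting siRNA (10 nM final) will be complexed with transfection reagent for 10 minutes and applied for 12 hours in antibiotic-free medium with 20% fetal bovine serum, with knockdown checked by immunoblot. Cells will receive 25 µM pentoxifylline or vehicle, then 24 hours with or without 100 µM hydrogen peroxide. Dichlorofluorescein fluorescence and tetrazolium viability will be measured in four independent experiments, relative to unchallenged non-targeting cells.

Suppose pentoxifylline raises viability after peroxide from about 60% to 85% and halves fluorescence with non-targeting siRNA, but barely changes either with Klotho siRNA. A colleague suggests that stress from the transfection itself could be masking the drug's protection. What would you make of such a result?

I'll start with what the signals report. Dichlorofluorescein reflects oxidation of a loaded probe, and also depends on cell number and dye retention. Tetrazolium reflects the total reducing activity of the cells in the well. Transfection lipid and introduced RNA can disturb both, so my colleague's mechanism is reasonable, particularly in primary endothelium.

But what would I see if Klotho were irrelevant and transfection stress hid the protection? The non-targeting cells received the same reagent, RNA concentration and 12-hour exposure, so they should lose protection too. Instead, their viability rises from 60% to 85% and their fluorescence halves. The stress would have to be much greater with one duplex than the other, and 10 nM siRNA in serum-rich medium is fairly gentle. A sequence-specific off-target effect could make that difference, though it is less likely than the intended knockdown. A second Klotho sequence would address it.

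Could the readouts be hiding a benefit? If knockdown plus peroxide killed nearly everything, there might be nothing left to rescue. That would require severe damage, which would be obvious in the planned Klotho siRNA wells with and without peroxide, and nothing described suggests it. Cell loss also can't explain the drug's lower fluorescence in the controls, because viability rises as fluorescence falls. Direct interference by pentoxifylline with either dye should appear with both siRNAs.

Provided the immunoblot confirms knockdown, I would read this as good evidence that Klotho contributes to pentoxifylline's protection against peroxide in these cells. General transfection stress doesn't explain the result, because equally transfected control cells remain protected. The result leaves open whether the drug raises Klotho or simply needs it to be present.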